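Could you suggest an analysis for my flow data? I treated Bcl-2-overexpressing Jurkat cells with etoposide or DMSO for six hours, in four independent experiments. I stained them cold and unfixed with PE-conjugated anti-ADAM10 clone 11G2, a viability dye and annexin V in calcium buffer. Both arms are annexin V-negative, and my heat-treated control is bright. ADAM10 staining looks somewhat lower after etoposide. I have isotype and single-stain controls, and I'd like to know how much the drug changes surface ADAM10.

You can use an ordinary comparison of background-subtracted fluorescence. Clone 11G2 becomes unreliable when populations differ in exposed phosphatidylserine. It can almost stop staining apoptotic T cells, probably because that lipid draws its epitope against the membrane. Although you used a drug that can induce apoptosis, both arms are annexin V-negative, and your positive control shows that the annexin stain worked. That concern therefore does not apply, and you need no second antibody or surface biotinylation.

1. Apply compensation from your single-stain controls, and confirm that both arms of each experiment were acquired at the same settings.
2. Exclude debris by scatter, select single cells, and keep the dye-excluding, annexin V-negative events. Use the same gating strategy for both arms.
3. Check that the PE signal is on scale and forms one peak. If there are two peaks, report their frequencies and intensities separately.
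4. Export the median PE fluorescence for every sample and its isotype control. Use each arm's own background, since treatment can change autofluorescence.
5. For each experiment, calculate the ratio (etoposide median − etoposide background) / (DMSO median − DMSO background). A ratio of 1 means no change.
6. Take the logarithms of the four ratios, calculate their mean and its 95% confidence interval using the t distribution with three degrees of freedom, and transform back. Your replicates are the independent experiments, however many cells you acquired.
7. Compare forward scatter between arms. The staining measures ADAM10 per cell, so mention any clear shift that suggests a change in cell size.
8. Plot all four ratios with their geometric mean and interval, and show representative ADAM10 and annexin V histograms.

Report the result as relative surface ADAM10 per cell. If the interval lies below 1, you can conclude that etoposide lowers it under these conditions.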